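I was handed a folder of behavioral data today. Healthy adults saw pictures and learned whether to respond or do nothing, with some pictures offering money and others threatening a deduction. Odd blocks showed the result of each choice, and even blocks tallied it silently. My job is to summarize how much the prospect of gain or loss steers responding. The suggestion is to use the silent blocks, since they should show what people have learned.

I shouldn't treat those blocks as a neutral readout. The pictures keep their value when results disappear, and pressing is likely to drop mostly for the threatening ones. My prediction is therefore more Pavlovian bias, maybe by a third to a half, possibly alongside better accuracy. That rests on little evidence, so I need my own estimate.

First I'll get four accuracies per person per block and form (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), keeping block types apart. I want the components plotted too, because improved nogo-to-avoid raises this score just as impaired go-to-avoid does.

Silent blocks always come later, and I can't assume practice shrinks bias. My mixed model will cross action, valence, block type and centered block number, with a participant slope for action × valence × block type if it can be estimated. I'll also compare each silent block with its neighbors.

What could I claim afterward? People might feel less in control, or simply grow wary of pressing while go-to-win remains at ceiling. I'll compare models letting go bias, Pavlovian weight or both change, and suggest collecting control ratings next time.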